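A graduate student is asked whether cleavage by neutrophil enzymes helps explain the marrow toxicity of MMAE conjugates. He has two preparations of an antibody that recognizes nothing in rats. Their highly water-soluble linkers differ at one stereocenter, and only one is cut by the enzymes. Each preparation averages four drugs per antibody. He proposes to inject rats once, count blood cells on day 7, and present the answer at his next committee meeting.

**1. What would a quick result get wrong?**

If both groups looked normal on day 7, he might wrongly dismiss cleavage. First-week suppression appears to arise chiefly from hydrophobicity and nonspecific uptake, both of which should be low and similar here. Harm from protease susceptibility seems delayed and cumulative, so his experiment could end before it becomes visible.

**2. How should he run the experiment?**

The essential change is to dose weekly for four weeks and compare the conjugates late.

He first checks that loading, hydrophobicity and antibody exposure agree. For nonspecific binding, he labels each conjugate fluorescently, incubates it in plasma for 96 hours at 37 °C, and compares high-molecular-weight species on a size-exclusion column.

Next, five or six rats per arm get vehicle or 10 mg/kg of a conjugate by vein on days 1, 8, 15 and 22. He counts neutrophils and reticulocytes just before doses two and four, then on day 28 or 29. An extra bleed on day 5 can catch a passing dip. On day 29, he collects sternum and femur to grade the myeloid and erythroid compartments. If possible, he also measures unconjugated MMAE, which cleavage may raise even when antibody levels match.

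**3. How should he interpret what he sees?**

Early agreement followed by greater depletion in the cleavable arm, confirmed in the sections, points to cumulative injury from cleavage. A quiet first week means he should carry on at the same dose. A wide early gap sends him back to binding and clearance, and severe depletion in both arms means the dose should come down.

He should tell his committee that the two-mechanism explanation rests on sparse evidence, and that his serial counts are a test of it. Even a clear result will leave open which enzyme cuts the linker and in what tissue.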